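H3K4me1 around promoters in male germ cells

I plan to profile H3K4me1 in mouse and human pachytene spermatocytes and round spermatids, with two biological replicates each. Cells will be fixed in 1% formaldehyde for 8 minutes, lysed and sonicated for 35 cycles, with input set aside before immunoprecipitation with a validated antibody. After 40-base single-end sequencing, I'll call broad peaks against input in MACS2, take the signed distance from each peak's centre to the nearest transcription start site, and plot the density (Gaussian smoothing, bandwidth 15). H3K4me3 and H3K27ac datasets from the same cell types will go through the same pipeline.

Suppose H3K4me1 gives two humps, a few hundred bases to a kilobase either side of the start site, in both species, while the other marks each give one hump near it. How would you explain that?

The first thing I would consider is the nucleosome-depleted region at active start sites, since missing histones could split a signal in two. However, that gap is only roughly 100 to 200 bases wide, and sonicated fragments and broad peak calling tend to bridge it. Your humps are separated by several hundred bases to two kilobases. More decisively, H3K4me3 and H3K27ac face the same gap and pipeline yet give single humps, so nucleosome depletion is unlikely to be the main explanation.

A bandwidth of 15 bases could add small wiggles, but it would not produce the same widely separated pair in two species. Bear in mind, though, that your plot pools peak centres, so it does not show that every promoter is marked on both sides.

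The likeliest explanation is that H3K4me1 really flanks a central H3K4me3 domain. A given H3K4 residue can carry only one methylation state. Near active start sites, concentrated SET1/MLL methyltransferase activity drives it to trimethylation, while farther out, methylation more often stops at the monomethyl state. H3K4me1 peaks therefore centre on either side, whereas H3K4me3 and H3K27ac, which can coexist, centre near the start site. Seeing this in mouse and human suggests a conserved promoter arrangement in these germ cells. Strand-oriented coverage heatmaps sorted by H3K4me3 would illustrate it well, as the H3K4me1 shoulders should move outward where the H3K4me3 domain widens.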